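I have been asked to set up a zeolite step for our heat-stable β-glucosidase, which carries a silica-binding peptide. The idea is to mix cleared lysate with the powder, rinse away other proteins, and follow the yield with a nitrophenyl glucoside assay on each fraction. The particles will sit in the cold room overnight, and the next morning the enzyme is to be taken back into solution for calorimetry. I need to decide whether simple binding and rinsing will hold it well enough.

My first thought is whether to fix the enzyme in place. If it had to remain on the zeolite for good, I would be wary of a light treatment, because a short spell in cold 0.5% glutaraldehyde leaves roughly half of it open to elution. For that job I would begin with 10% and test the product with betaine.

But the calorimetry needs soluble protein tomorrow. Getting the enzyme off again is the purpose of this prep, and any molecule I crosslink onto the particles is one I cannot recover. Even a dilute treatment would cost me yield. The peptide alone holds through ordinary pH 6 phosphate washes, which covers the rinsing I need.

So I will bind the lysate, wash with 50 mM phosphate at pH 6, and keep the particles cold. In the morning I will elute with three five-minute rounds of 1 M betaine at pH 6 and room temperature, assay the fractions, and dialyse the active ones into calorimetry buffer. I am using plain binding, with no glutaraldehyde at all.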